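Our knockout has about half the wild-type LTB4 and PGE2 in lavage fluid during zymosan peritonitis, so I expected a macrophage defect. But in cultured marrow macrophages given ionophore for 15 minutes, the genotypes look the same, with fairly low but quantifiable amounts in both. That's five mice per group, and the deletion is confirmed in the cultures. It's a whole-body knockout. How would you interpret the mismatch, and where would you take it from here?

I'd first suspect fewer producing cells in the knockout peritoneum. Early mediators come largely from resident macrophages, with recruited neutrophils adding LTB4 later. Your cultures don't exclude a macrophage defect, though, because ionophore can be a weak trigger in marrow macrophages and bypasses zymosan recognition.

Count resident macrophages, neutrophils and monocytes at baseline and around 30 minutes and 4 hours after zymosan, measuring mediators in the same lavages. Then stimulate equal numbers of resident peritoneal macrophages with zymosan (100 µg/mL, 1 hour), alongside ionophore and 10 µM arachidonic acid. Retest sex-matched marrow cultures with sterile-filtered Staphylococcus aureus-conditioned medium (1%, 3 hours), which can raise output enough to expose a defect. Its advantage varies between labs, so check it against ionophore.

A zymosan-only defect suggests recognition or signalling, while rescue by arachidonic acid suggests impaired substrate release, which would explain both products falling. If the macrophages respond normally and counts match, test neutrophils, then use reciprocal marrow chimeras to look for a non-haematopoietic contribution.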